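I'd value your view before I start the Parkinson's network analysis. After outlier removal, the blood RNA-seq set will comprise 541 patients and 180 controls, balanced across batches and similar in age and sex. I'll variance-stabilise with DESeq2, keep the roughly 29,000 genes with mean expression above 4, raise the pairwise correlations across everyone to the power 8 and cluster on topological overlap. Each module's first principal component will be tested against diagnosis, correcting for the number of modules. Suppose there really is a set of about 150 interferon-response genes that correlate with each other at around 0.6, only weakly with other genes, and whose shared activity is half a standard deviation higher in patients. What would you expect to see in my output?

If this analysis produced a module that failed to reappear despite balanced batches, one unseen cause could be chance correlation among 29,000 genes. With 721 people, however, null correlations have a standard deviation of about 0.037, and even the largest among 420 million pairs should be only around 0.23. At the eighth power that is roughly 0.00001, against 0.017 for a correlation of 0.6. Chance cannot plausibly imitate or obscure 150 mutually correlated genes.

Alternatively, a real module might be lost during clustering because its weights look small. Yet each member has a summed within-set connectivity of about 2.5 and shares the same neighbours, while weak outside correlations almost vanish. The branch will sit high in the dendrogram, at roughly 0.98, but should be distinct under ordinary dynamic tree cutting.

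The output should therefore contain an interferon-enriched module of roughly 150 genes, whose first principal component explains about 60% of their variance. Oriented to follow expression, it should be about half a standard deviation higher in patients. The standard error is about 0.086, giving a test statistic near 5.8 and a p-value of roughly 10⁻⁸. The exact value will vary considerably with sampling, but it should comfortably survive correction for dozens of modules.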